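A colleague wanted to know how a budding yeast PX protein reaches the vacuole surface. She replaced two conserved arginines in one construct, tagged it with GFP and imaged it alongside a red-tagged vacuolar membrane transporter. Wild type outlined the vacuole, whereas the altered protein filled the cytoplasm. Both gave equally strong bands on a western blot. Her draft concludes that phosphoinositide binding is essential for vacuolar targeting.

The images establish only that targeting needs an intact domain, because either arginine might support protein association. TKS5 illustrates the danger: R42A loses detectable lipid binding yet mostly keeps MT1-MMP association and endosomal targeting, while R93A mostly keeps lipid binding and loses both of those.

She should mutate each arginine alone, then assay lipid binding and co-immunoprecipitation with vacuolar partners, including her marker transporter. Next she should quantify vacuolar fluorescence at matched expression. Her conclusion gains support if a mutant that loses lipid binding but retains its partners leaves the vacuole.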